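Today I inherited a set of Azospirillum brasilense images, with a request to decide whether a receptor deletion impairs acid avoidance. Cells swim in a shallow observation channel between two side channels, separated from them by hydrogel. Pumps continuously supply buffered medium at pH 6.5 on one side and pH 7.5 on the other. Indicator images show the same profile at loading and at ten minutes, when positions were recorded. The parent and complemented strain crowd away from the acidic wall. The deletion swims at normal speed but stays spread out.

The usual analysis compares where the cells end up, and its weakness is that a dose of acid can lower the pH of a whole chamber. A mutant may then fail to band because of the acidified medium, although it can still follow a gradient. If that applied here, I would need movies of the first seconds around a tiny sustained source.

But these side channels are continuously renewed, and the indicator profile is the same at the beginning and end. No acid is building up in the background. The cells have had one steady gradient throughout, so their final positions answer the question I was given.

I will go ahead with the existing images. For each run I will calculate the fraction of cells in the less acidic half, taking 0.5 as no preference, and compare strains using independent cultures as replicates. Normal speed and rescue by complementation support a navigation defect. If the difference is consistent, I will write that the receptor is needed for normal avoidance in this gradient, without claiming that it detects protons itself.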